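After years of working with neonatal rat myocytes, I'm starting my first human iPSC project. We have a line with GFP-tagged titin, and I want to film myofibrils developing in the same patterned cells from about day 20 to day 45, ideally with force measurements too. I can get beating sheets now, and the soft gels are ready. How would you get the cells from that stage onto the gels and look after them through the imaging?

I'd purify the sheets, replate around day 15 to 16, and allow four days' recovery before filming.

- Select in glucose-free RPMI/B27 (with insulin) plus 4 mM sodium DL-lactate from about day 10 to 14, then keep them in it. Back in glucose, single cells start out stronger but can weaken and die sooner. This varies between labs, so compare survival and force with sister gels in standard RPMI/B27.
- Use roughly 10 kPa gels containing far-red beads, patterned with Matrigel rectangles (1,500 to 2,000 µm², 7:1). Couple the protein covalently so it lasts.
- Dissociate with 10x TrypLE for 8 to 12 minutes at 37°C, pipette gently and strain.
- Seed about 5,000 cells/cm² in the lactate medium with 5 to 10% KnockOut Serum Replacement and 5 to 10 µM Y-27632. Remove both additives after 24 hours, then feed every two days. Unlike your rat preparations, these shouldn't need BrdU.
- Image at 37°C with CO2 and humidity every two or three days, using minimal light because endogenous titin-GFP is dim. Record beads at 50 frames per second or more, pacing at 1 Hz or just above the spontaneous rate.

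Relaxed frames provide the reference for active force without sacrificing cells. Resting tension needs a cell-free reference, so measure it on sister gels.

Myofibrils disassemble and rebuild after replating, so early movies will partly show recovery. Expect losses, too: save positions for three times the cells you need, and pilot one gel in each medium to day 45. If single cells won't last, patterned multicellular strips usually survive better.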